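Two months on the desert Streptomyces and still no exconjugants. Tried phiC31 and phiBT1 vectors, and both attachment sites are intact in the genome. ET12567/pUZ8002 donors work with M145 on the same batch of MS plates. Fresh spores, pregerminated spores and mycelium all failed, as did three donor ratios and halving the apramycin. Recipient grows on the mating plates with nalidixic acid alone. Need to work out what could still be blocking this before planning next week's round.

I'd test the mating agar first, since every attempt has used MS. It can support an isolate's growth yet give no exconjugants, so your controls don't clear it. Restriction is the other strong candidate, since ET12567 avoids methyl-specific systems but leaves DNA exposed to conventional ones. Then comes poor marker or integrase expression.

- Run casein starch agar (per liter, 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, pH 7) alongside MS and ISP4, as the best medium is hard to predict. Try 10, 30 and 60 mM magnesium chloride, overlaying at 12 and 24 hours.
- Check the genome against REBASE and compare ET12567 with a methylating donor such as S17-1 on each medium, heat shocking spores at 45 or 50 °C for ten minutes.
- Include a pIJ101-based oriT vector with apramycin and thiostrepton resistance, selecting each separately. Colonies on both would implicate integration, and on thiostrepton alone, apramycin selection.

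Keep plates at least ten days and restreak shiny, nonsporulating colonies on selective agar without added magnesium, as they may be exconjugants.

If everything stays blank, express the isolate's methyltransferases in the donor, or identify its methylated motifs by sequencing and remove them from the vector.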